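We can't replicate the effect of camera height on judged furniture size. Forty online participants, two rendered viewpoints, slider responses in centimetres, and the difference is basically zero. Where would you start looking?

I'd start with whether your images give people a reason to misjudge size. The effect depends on observers scaling objects against the horizon while assuming their usual eye height. On a monitor, a lower camera can simply look like a photograph taken while crouching, and eye height effects tend to be weaker than in immersive displays, or absent. Furniture makes this harder because people already know roughly how big a chair is and can give that number from either viewpoint.

Before collecting more, open the live experiment and confirm that the two conditions load different images. With a level camera, the horizon should cut each object, or an imaginary extension of it, at camera height. Check that the camera didn't automatically tilt to track the furniture and that the field of view stayed fixed.

Next, plot the responses against true rendered size. Answers clustered at standard values, such as 75 cm for tables, suggest reliance on familiar size. Answers clustered at the slider's starting point, or unrelated to size, suggest a response problem, so remove the default handle position and add practice trials. If everyone saw the same items from both heights, they may have repeated their answers, which you can roughly check by comparing first exposures only.

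Look at the confidence interval too. Twenty per group gives 80% power only for a d of about 0.9, whereas forty within participants detects a standardised difference of about 0.45. If your interval includes the original effect, the result is inconclusive.

Then I'd pilot plain boxes alongside the furniture, in several sizes, on a textured floor with a clear horizon and no doors or windows. Try cameras at about 1.0 and 1.6 m, expecting larger judgements from the lower one. Afterwards, have people set a line to their perceived eye level in each scene, since its height above the floor may change less than the camera's, which could weaken the effect. An effect for boxes alone points to familiar size. If neither boxes nor furniture shift, ask the authors for their stimuli and run those, or move to a headset or life-size projection.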